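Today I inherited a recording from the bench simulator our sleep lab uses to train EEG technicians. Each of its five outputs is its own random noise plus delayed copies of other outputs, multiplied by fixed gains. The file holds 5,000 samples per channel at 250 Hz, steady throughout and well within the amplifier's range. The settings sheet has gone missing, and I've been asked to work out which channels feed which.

These traces arise by delaying, scaling and adding signals, with fresh noise entering at each step. I can write that as x(t) = Σ_m A_m x(t−m) + e(t), exactly the model behind partial directed coherence (PDC).

With a real brain, I would hesitate. A few nonlinear couplings can make PDC draw a crowded, false network, possibly because the fit recruits other channels to imitate inputs it cannot express. Phase-shuffled surrogates don't protect against that. I would compare it with partial mutual information on mixed embedding, bearing in mind that measure's own weakness with frequency-specific coupling.

This box, however, only sums copies at fixed gains, and nothing is clipping. It is linear and stochastic by construction, so I'll go ahead with PDC.

1. I'll subtract each channel's mean and fit all five jointly, trying orders long enough to cover the possible delays. The lowest Bayesian information criterion decides the order.

2. From the fitted matrices, I'll build A(f) = I − Σ_m A_m exp(−2πifm/250), where I is the identity matrix.

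3. For source j and receiver i, I'll evaluate |A_ij(f)|²/Σ_k|A_kj(f)|² across frequency.

4. I'll make 200 surrogates by randomising each channel's phases independently, which keeps its spectrum while breaking its relationships. After refitting each, I'll compare every link's peak PDC with its surrogate peaks at the 5% level.

5. Accounts of these measures' reliability differ, so I'll check my implementation on about 100 simulated files with known linear routing and the same length and spectra. I'll count detections for all 20 possible arrows, expecting unconnected pairs to turn up about 5% of the time or less.

The significant arrows will go on the replacement settings sheet. If there are many, that alone is no reason to reject them, since someone may simply have switched on many routes.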